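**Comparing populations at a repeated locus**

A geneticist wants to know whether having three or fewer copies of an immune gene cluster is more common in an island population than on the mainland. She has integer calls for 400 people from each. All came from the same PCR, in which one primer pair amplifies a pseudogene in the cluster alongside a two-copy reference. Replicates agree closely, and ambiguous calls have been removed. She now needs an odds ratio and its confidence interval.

Most analysts would split the calls at three and build a two-by-two table. However, a primer-site variant can hide a whole copy, turning a true four into a clean, repeatable three. If that variant is commoner on the island, it can create a population difference by itself.

Before calculating the odds ratio, retype both groups, including confident calls, by multiplex ligation-dependent probe amplification or about three ratio assays with non-overlapping primer sites and different references. Tabulate the signed differences, and investigate any subset reading one lower in one assay before averaging.

Dropout depends on the primers and population, so estimate it separately in each group as q = missed copies / total copies. If variants are randomly distributed, a person with N copies is undercounted with probability 1 − (1 − q)^N. A q of 0.02 would move about 8% of four-copy people into the low category. Revisit the rejected calls too, as these may be disproportionately high.

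Build the table from confirmed counts. Until then, a three means "3 detected, 4 not excluded," and the odds ratio describes only copies detected by this assay.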